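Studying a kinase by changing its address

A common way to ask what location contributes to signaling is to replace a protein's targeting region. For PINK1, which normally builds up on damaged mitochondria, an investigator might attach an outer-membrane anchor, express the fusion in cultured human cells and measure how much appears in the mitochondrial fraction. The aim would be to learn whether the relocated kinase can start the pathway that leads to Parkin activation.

Arrival and activation are separate events, because PINK1 must engage the import complex TOM to become active. Held by an OPA3 anchor in Flp-In T-REx HEK293 cells, it accumulates, yet ubiquitin and Parkin phosphorylation remain undetectable even on depolarization. Laboratories differ in their results with this fusion, and the behavior of other anchors and cell types is unsettled.

The default design joins the HSP60 presequence (residues 1–27) to PINK1 residues 111–581. Shortening the fragment past Ile111 preserves expression but prevents activation. Express the construct in knockout cells, depolarize with 10 µM CCCP for 3 hours, and recover mitochondria in chilled buffer containing 200 mM chloroacetamide and inhibitors of phosphatases and proteases. Blot PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin separately, taking only the last as the measure of signaling.

Test any anchored fusion alongside this construct, wild type and kinase-inactive D384A, both treated and untreated. A signal that persists at depolarized wild-type abundance establishes it as active in that system. When the controls behave and the anchored protein is plentiful but silent, carry out the study with the HSP60 fusion.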